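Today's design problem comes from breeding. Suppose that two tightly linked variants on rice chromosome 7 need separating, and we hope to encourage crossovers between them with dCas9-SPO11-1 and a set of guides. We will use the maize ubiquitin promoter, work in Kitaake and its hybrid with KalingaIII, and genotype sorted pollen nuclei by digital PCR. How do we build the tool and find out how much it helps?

Two choices matter most: the form of the gene and the control for the pollen counts.

First, clone genomic SPO11-1, introns included. A cDNA makes a smaller vector, but in Kitaake under this promoter, that fusion fails to rescue sterile spo11-1-1 plants. The genomic fusion gives roughly ninety percent seed set. The cDNA may lack necessary splice forms or yield too little protein, but neither explanation is proven.

Second, confirm rescue yourselves, because outcomes differ from lab to lab, and both this and the pollen assay need a local check. Score fertility in homozygous nulls beside controls carrying dCas9 alone. Look for full-length fusion in anthers too, since seed set cannot distinguish an active fusion from SPO11-1 that has been cut free.

Third, make many hybrid transformants. Screen for the protein, each guide and binding at the target, and be ready to keep only about one percent. Strong expressers can double or triple local recombination on chromosome 7, while weaker ones show no gain. Restored fertility is no promise of stimulation.

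Fourth, put three samples in every experiment: the test hybrid, the wild-type hybrid and a mixture of pollen from the two parents. That mixture contains no real recombinants, yet the assay calls some, from very few to several per thousand depending on the run. Load about seven wells per sample with 1,000–2,000 nuclei each. Only about a fifth will be genotyped, so pool experiments toward 10,000 typed nuclei per sample.

Fifth, subtract before you divide:

Fold change = (test − mixture)/(wild type − mixture).

Suppose the frequencies were 8, 4 and 2 per thousand for test, wild type and mixture. The raw ratio would be two, but the corrected ratio is 6/2, or three. If the mixture comes close to wild type, type more nuclei first. Then choose your breeding lines by the corrected ratio.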